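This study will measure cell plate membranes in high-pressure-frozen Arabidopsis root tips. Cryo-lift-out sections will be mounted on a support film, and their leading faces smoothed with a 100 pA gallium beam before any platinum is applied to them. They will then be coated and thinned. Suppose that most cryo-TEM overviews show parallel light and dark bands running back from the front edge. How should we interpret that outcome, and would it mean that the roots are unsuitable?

Bands that follow the milling direction will be classed as curtaining, and will not alone justify rejecting a root. In this material, low-current polishing with an uncovered top leaves too much curtaining, so the gentleness of our polish would not clear the preparation of blame.

We will respond by trying a complete sequence that yields continuous platinum and minimal curtains in such sections: cover the tops with organometallic platinum, polish at 1 nA, and coat the faces. Any improvement over our original preparation cannot be assigned to the cap alone, because the current changes too.

Outcomes are not uniform across laboratories, so we will verify the sequence on about six sections from one block, sharing one grid. Three will be polished at 1 nA before the grid is capped, and three afterwards. Following identical coating and thinning, a blinded assessor will score platinum gaps and curtains.

Equal curtaining in both groups will prompt inspection of the face coat, contamination and the tissue. If both are smooth, either order will be allowed. If the sections capped first are smoother, that order will become the study protocol.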